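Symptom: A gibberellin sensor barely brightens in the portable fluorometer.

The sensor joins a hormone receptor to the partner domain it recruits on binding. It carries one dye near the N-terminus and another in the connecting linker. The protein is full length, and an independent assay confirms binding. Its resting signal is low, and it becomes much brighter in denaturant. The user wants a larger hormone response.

A quick verdict would blame the instrument or call for an even darker baseline. Yet brightening in denaturant shows that plenty of quenching already exists. Binding is releasing little of it, possibly because the dyes quench each other in both states. A layout that suits some antibody sensors can therefore cost signal here.

To confirm poor release, measure matched sensor concentrations with solvent alone (F0), with saturating hormone (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Calculate the released fraction as (Fsat − F0)/(Fden − F0). Fden/F0 is only a ceiling and should never be reported as the expected response.

To correct the design, remove the linker labelling site and retain the N-terminal dye. Count the tryptophans in both domains, check their exposure if a structure exists, and place the richer domain first, behind a flexible spacer of about eight residues. Tryptophan quenching requires close contact, so the order matters.

This remedy is extrapolated from rapamycin sensors, with an inferred mechanism. Verify it by comparing Fsat/F0 before and after rebuilding.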